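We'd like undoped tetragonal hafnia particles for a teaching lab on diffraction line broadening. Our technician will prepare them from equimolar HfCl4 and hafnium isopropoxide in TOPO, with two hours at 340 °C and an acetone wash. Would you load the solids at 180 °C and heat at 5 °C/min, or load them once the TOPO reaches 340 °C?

Your options finish identically, but only one exposes the reactants to the temperatures in between. Two routes to the same conditions can leave different solids, because a structure established early may persist.

Here the gradual route gives monoclinic rods, probably seeded while the flask is still warming. Your students would get overlapping reflections from a phase their worksheet doesn't describe, and could mistake the overlap for size broadening.

Take the second route, which gives tetragonal dots. Have your technician premix 2 mmol of each solid in a glovebox and empty the lot into 10 g of vigorously stirred TOPO at 340 °C. Use an argon counterflow, a shield and the hood, as flammable, corrosive vapours can come off quickly. For a second sample, add at 390 °C, which gives the same phase in slightly smaller crystals.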